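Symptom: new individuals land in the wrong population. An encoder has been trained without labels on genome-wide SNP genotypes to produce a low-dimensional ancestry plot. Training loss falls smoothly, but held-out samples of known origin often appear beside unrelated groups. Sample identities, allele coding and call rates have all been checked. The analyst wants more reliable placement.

Likely cause: Check whether positive pairs are made solely by masking. That can produce roughly four times the error obtained with allele flipping. A possible reason is that masking announces the damage and leaves everything else exact, permitting matching by fingerprint.

Fix: Raising the mask rate is unlikely to help. Change the kind of corruption and retrain. For every view in every batch, draw a flip rate from Uniform(0, 0.99). At that rate, replace 0 or 2 with 1, and replace 1 with 0 or 2 equiprobably. Do not mark these edits. Apply masking next, with its own rate from the same range, and one-hot encode the three genotypes plus missing. Keep other individuals as negatives.

Verification: Run the nine combinations of maxima 0, 0.5 and 0.99 with several seeds. Label held-out samples by their three closest training samples, regarding one-point differences as inconclusive.

Caution: Evidence is limited, and gains may differ with sparse panels, subtle structure or larger embeddings. Flipping may be inappropriate for studying individual marker effects.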